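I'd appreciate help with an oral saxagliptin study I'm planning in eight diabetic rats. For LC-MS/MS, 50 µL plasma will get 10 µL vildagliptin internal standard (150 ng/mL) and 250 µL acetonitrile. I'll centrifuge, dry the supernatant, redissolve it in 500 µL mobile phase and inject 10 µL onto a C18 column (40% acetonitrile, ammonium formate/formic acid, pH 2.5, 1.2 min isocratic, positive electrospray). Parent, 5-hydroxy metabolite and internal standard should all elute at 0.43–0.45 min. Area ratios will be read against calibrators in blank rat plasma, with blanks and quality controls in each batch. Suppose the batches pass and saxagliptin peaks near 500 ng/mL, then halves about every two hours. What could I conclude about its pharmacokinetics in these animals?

With everything eluting at about 0.44 minutes, probably near the solvent front, the first thing to consider is ion suppression from material that survives precipitation. Your preparation dilutes plasma tenfold, however, so each injection contains only about 1 µL of plasma equivalent. Vildagliptin is chemically similar and elutes at the same moment, so it should share much of any suppression, and plasma calibrators account for the rest insofar as the matrices match. Diabetic plasma may contain more glucose and lipid than your blank, leaving perhaps a 10–20% bias as a rough estimate. A constant bias would shift peak concentration and AUC but leave the half-life unchanged. To turn a true four-hour half-life into two hours, the analyte-to-standard response would need to drift fourfold over eight hours of sampling, which is implausible here. Comparing internal standard areas between study samples and calibrators, and spiking some predose diabetic plasma, would reveal a substantial mismatch.

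Co-elution also raises the possibility of the metabolite being counted as parent. Their protonated ions are at about m/z 332 and 316, however, and the metabolite's likely in-source reaction, water loss, gives 314. Vildagliptin, at 304, is also distinct, so ordinary selective transitions should separate all three.

You could reasonably conclude that saxagliptin is absorbed orally, reaches a peak plasma concentration near 500 ng/mL, and declines with an apparent half-life of about two hours, corresponding to a rate constant of 0.35 per hour. If that decline continues, roughly 6% of the peak remains eight hours later, and little would accumulate with daily dosing. You can also report time to peak, AUC and apparent oral clearance. Absolute bioavailability would need intravenous data, and attributing anything to diabetes would need a non-diabetic group.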